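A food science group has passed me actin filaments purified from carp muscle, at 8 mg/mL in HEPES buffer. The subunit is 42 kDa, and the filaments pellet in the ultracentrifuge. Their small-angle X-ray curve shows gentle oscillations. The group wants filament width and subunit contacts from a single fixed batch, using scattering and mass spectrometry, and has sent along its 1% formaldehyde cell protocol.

A scattering curve sums everything in the capillary. Regular filament cross-sections produce oscillations, free subunits add background, and large clumps dominate the smallest angles. Within 10 minutes, 1% formaldehyde can clump purified proteins and disorder their assemblies, so I could end up measuring damage. Sensible contacts would not reassure me, because most links can still fit the known structure in a spoiled sample.

1. My main decision is to switch to BS³, since 1-10 mM normally keeps scattering intact for up to an hour. I will make it fresh in amine-free buffer near pH 7.4.

2. Molar excess is reagent (mM) × protein mass (kDa) ÷ protein concentration (mg/mL). Starting at 1 mM gives 1 × 42 ÷ 8, or about fivefold per subunit. I will also try 2 mM, react for 30 minutes, and quench with 50 mM Tris, pH 8.

3. Should formaldehyde prove unavoidable, I will use 0.1% for 10-20 minutes, then 500 mM Tris, pH 8, accepting severalfold fewer identified links. Longer exposure alters structure even at that dose.

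4. I will run a time course alongside untreated filaments, check linkage on a denaturing gel without heating formaldehyde samples, and take the mildest adequate condition.

5. For backgrounds, I will pellet an untreated aliquot, cross-link its supernatant identically, and subtract that signal at matching times.

6. I will overlay treated and control curves, rejecting smeared oscillations or increased intensity below q = 0.5 nm⁻¹. A q⁻⁴ upturn signals large, compact aggregates.

7. I will set aside links also found in the supernatant, then test the rest against a Cα limit of about 30 Å.

Experience with filaments is thin, so my own overlay decides. Even a perfect match vouches only for overall shape.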